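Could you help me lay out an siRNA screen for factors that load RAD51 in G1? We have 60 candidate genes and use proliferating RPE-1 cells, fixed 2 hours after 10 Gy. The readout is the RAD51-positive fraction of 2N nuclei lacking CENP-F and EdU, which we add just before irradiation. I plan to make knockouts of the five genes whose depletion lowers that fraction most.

First test whether your readout arises in G1. Cells damaged in G2/M can divide into your gate without taking up EdU, so any siRNA that merely slows division could become a top hit.

Pilot sham and irradiated wells with vehicle or nocodazole, from 1 hour before exposure until fixation, at the lowest dose that accumulates mitoses without anaphases or telophases in shams. Exclude mitotic and 4N cells, subtract matching shams, and verify that S/G2 foci still form. If a G1 response remains, screen under the block. If none remains, hold off, because you would probably be ranking effects on carry-over.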